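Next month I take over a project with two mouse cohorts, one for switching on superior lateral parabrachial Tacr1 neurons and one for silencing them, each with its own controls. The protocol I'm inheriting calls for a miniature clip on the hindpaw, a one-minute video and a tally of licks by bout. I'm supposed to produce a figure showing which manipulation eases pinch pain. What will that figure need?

With only the tally, I should expect both cohorts to look protected, since both manipulations reduce bouts. The difference lies elsewhere. Silenced mice barely lick or shake. Switched-on mice shake for nearly twice as long and are still licking minutes after the clip is gone. So I need a shaking panel and an after-removal panel, and a one-minute video won't do.

I'll rewrite the protocol to include a baseline under treatment, the 60-second clip with its 70-second ceiling, and a fixed tail that outlasts control recovery, initially five minutes. Every group gets identical clip exposure. Working blind, I'll measure shake time, lick time, bouts, escape attempts and freezing in each segment.

I'm tempted to write that worse pain pushes mice from licking into shaking, but that's only a hypothesis. Activation is known to make them watchful and escape-prone, so they could just be working harder to lose the clip. Earlier encounters with it might play a part as well. My new panels won't resolve that, and I need them regardless.

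I'll label a cohort analgesic only if licking and shaking drop together, nothing else takes over and the animals move normally.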